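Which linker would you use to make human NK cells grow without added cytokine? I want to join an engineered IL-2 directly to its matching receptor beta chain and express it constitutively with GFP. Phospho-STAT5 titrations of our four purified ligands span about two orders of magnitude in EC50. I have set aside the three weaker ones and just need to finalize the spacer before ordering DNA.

Put those three back in the order. A ligand that looks poor in solution can make the best receptor fusion, while the strongest barely lifts cells above starvation. Tethering promotes binding, but says nothing about how long the receptor stays available. Tight binders might send it for degradation early, although that explanation is untested.

Model the distance between the termini, choose flexible and receptor-derived linkers that span it, and pair every ligand with each. The best linker can change with the ligand, so you cannot choose them separately.

Wash out cytokine, keeping starved and fed controls. Stain for phospho-STAT5 when GFP first appears and around day three. Include GFP-negative cells in the same wells, since activation there means the ligand reaches neighbors.

Base your choice on the GFP-positive fraction on day five of withdrawal divided by that on day one, backed by Bcl-2 and dye dilution. One positive phospho stain is insufficient.

Support for this reversal is limited to a mouse Treg system. Weaker will not always win, and your human NK screen has to decide.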